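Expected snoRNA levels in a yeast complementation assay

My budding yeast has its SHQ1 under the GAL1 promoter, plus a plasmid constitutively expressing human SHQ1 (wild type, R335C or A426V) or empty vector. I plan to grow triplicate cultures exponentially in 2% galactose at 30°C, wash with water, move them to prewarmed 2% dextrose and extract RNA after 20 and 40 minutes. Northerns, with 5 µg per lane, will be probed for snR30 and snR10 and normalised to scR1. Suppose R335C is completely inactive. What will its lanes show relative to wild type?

I first need to compare the sampling times with how quickly anything can disappear. Dextrose represses GAL1 within minutes, but the yeast Shq1 protein already made remains, probably in roughly tenfold or greater excess. With a doubling time near 90 minutes, growth dilutes it by only about 15% at 20 minutes and 25% at 40. Clearing a tenfold excess that way takes about five hours, and even a 30-minute half-life would leave plenty at the last sample.

Could the snoRNAs respond if Shq1 vanished immediately? Shq1 chaperones Cbf5 during assembly of new H/ACA particles, while mature snR30 and snR10 particles last for hours without it. Stopping assembly outright would therefore lower them by only about a quarter relative to scR1, and leftover Shq1 should prevent even that.

So I expect the R335C lanes to look essentially like wild type at both times, as will the empty vector, even if the variant is completely inactive. I would instead sample at roughly 0, 4, 8, 12 and 24 hours, diluting to keep growth exponential, and compare alleles once the empty vector has clearly lost both snoRNAs. Inactive R335C should then match the empty vector.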